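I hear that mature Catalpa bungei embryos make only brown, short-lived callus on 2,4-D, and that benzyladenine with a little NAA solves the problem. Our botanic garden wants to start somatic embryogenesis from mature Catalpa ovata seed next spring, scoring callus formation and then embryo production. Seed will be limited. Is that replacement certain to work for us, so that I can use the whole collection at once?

Run a small pilot with benzyladenine (BA) and NAA, and hold back most of your seed. Success is not assured. The effect you describe is known for mature embryos of one C. bungei family, half-sib 12–13, where the replacement gives green callus from just over half the explants. Even other sources of that species need checking, and 2,4-D still suits many plants.

Compare MS containing 1.0, 1.5 and 2.0 mg/L BA, each with 0.2 mg/L NAA, alongside your usual 2,4-D medium. Sixteen-hour days are the most reasonable guess for lighting. After 20 days, record green, yellow and brown callus individually, since the largest total could belong to tissue that later dies.

Try compact green callus on lit DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Follow with MS containing 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA for any yellow-green growth, allowing about six weeks. Favor green callus with little browning, and release the remaining seed only once a treatment has produced embryos.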